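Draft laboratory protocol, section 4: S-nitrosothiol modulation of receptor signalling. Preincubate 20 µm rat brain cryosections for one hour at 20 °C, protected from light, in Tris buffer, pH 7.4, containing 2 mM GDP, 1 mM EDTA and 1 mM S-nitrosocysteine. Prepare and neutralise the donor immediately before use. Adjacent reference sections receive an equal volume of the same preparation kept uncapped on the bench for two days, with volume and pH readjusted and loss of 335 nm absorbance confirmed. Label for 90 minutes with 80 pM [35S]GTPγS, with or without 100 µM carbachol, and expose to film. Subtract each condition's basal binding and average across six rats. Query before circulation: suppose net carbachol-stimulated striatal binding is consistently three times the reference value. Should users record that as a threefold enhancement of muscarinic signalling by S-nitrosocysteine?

The fresh donor should reach the tissue reasonably intact, since immediate use, darkness and EDTA all limit its breakdown. Neutralisation and readjustment deal with pH and evaporation. Adjacent sections and six rats make anatomical variation an unlikely explanation, and subtracting each basal value removes a simple additive shift. Film is nonlinear, so the ratio presumes calibrated densities, but saturation would tend to shrink a difference.

The reference preparation takes a different route. Over two days in air, S-nitrosocysteine loses its nitroso group, which escapes as gas or ends up largely as nitrite and nitrate. The cysteine portion remains, mainly as cystine, at up to 0.5 mM in the incubation if it stays dissolved. Loss of absorbance at 335 nm shows that the S-nitroso bond has gone, but does not show that the products are inert.

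Nitrite is a poor nitrosating agent at pH 7.4 and is the lesser concern. Cystine, however, can undergo disulfide exchange with protein thiols, and both receptors and G proteins carry cysteines that affect coupling. No reducing agent is listed, and cryosections cannot maintain their normal redox state. There is therefore a real risk that the reference treatment depresses the carbachol response. Basal subtraction would not correct that, and it would repeat in every rat.

A threefold ratio could thus arise from enhancement by the fresh donor, suppression by the aged one, or both. Enhancement is entirely plausible, but these two conditions cannot establish its size or even its direction relative to untreated tissue. That limitation is certain, whereas suppression is only a possibility.

Users should record the result as “threefold net carbachol-stimulated binding relative to decomposed donor”. Before circulation, section 4 should add adjacent buffer-only sections, with and without carbachol, and require any enhancement to be calculated against those.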